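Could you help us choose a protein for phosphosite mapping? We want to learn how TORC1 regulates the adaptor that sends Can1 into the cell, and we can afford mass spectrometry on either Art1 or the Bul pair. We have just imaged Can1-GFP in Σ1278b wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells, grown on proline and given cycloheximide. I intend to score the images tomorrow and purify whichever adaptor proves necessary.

Those images could make you discard the right candidate. On proline, limited evidence indicates that cycloheximide-induced internalisation needs neither Art1 nor Bul1/2, so look at your triple mutant first.

Before purifying anything, regrow the panel with 10 mM ammonium sulfate as its only nitrogen source. Exclude arginine, lysine and histidine, whose transport could wrongly implicate Art1. Give 50 µg/mL cycloheximide for three hours, then compare membrane-to-interior fluorescence with untreated cells. Choose Bul1/2 if their deletion blocks the fall, as expected. Should your project require proline, trigger with ammonium and delete YPT6 to prevent recycling.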